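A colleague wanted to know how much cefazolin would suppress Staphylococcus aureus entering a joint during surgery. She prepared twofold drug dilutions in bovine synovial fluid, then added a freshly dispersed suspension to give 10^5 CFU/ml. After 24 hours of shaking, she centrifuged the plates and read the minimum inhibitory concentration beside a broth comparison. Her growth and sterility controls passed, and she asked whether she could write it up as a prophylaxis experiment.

Her design is sound. Dosing needs to be timed by aggregate size when bacteria grow in synovial fluid before treatment, because microscopic aggregates form in roughly 6 hours and visible clumps by roughly 9, and the two may respond differently. Labs report mixed results, so anyone using a preincubation should check that timing by imaging. Here, however, cefazolin was already in the wells when the dispersed cells arrived, leaving no preformed aggregate size to choose. She should report the concentrations as measured and describe them as a model of prophylaxis.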